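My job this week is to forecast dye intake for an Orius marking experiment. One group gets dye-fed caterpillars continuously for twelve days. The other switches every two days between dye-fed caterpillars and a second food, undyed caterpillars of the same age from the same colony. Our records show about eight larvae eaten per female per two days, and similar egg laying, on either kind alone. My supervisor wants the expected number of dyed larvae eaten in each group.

Alternating diets make me pause when one food is much richer than the other. A bug given moth eggs for two days can largely sit out the next two, apparently on reserves, and may eat only about a third of its usual ration of poor prey. The schedule then exaggerates intake.

Here, though, the second food is the same caterpillar without dye, and the bugs eat and lay equally on both. There is no rich meal to coast on. Females should enter every dyed period just as hungry as those in the continuous group, so ordinary proportional arithmetic applies.

The continuous group has six periods at eight larvae, giving 48 dyed larvae per female. The switching group has three, giving 24, or half the dye intake. I will offer twelve per period to keep a surplus, which means rearing 72 and 36 dyed larvae per female, plus some for predator-free dishes. Half the switching females will start on each kind, and I will count survivors at each change as usual.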